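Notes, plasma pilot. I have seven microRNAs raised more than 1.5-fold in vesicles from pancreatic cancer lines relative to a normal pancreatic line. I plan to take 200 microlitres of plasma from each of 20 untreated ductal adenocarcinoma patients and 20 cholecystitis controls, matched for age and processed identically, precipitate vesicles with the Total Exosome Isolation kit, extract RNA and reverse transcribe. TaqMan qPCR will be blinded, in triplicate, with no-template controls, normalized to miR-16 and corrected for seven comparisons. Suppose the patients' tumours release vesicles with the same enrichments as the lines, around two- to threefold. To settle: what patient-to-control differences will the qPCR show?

My two- to threefold enrichment compares tumour vesicles with normal pancreatic vesicles, but the plasma tube holds a very different mixture. Most of its vesicles come from platelets, other blood cells and endothelium. Precipitation collects them indiscriminately, along with some lipoproteins and protein-bound microRNA. The tumour's share is probably around a percent or less, as a rough estimate.

If tumour vesicles supply 1% of the material and carry three times the background level of a microRNA relative to miR-16, the mixture reads 0.99 plus 0.03, or 1.02-fold. That is about 0.03 cycles. Even a generous 10% share gives only 1.2-fold, or a quarter of a cycle. To reach 1.5-fold, the tumour would have to supply a quarter to a half of the pool. With variation between people of roughly one cycle, 20 per group and seven comparisons, I can reliably detect only about a twofold difference.

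Could a candidate escape this dilution? It could if it were abundant in pancreatic vesicles and nearly absent from the rest of plasma. That is possible, but my screen never compared the lines with blood, so I have no reason to expect it of these seven.

I also have to consider miR-16, which largely reflects blood cells and rises with haemolysis. Identical processing helps, but inflammation in cholecystitis or jaundice in cancer could still shift the background by more than the tumour's contribution.

So I expect ratios scattered around one, probably with none significant after correction, even though the tumours behave just like the lines. Any clear difference could well come from the host. Before using the patient samples, I would check which candidates are scarce in control plasma, then test immunocapture on tumour-associated surface markers, spiking cell-line vesicles into plasma to find the smallest share I can detect.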